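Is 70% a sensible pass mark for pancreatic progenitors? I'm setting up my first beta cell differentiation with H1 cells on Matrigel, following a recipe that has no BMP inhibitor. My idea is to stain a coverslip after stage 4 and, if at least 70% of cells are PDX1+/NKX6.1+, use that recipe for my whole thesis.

Even a high count can mislead. Without BMP inhibition, those cells can express the intestinal factor CDX2 and barely make beta-like cells.

Stain all three markers together, plus a definitive endoderm negative control, and work out what fraction of your double-positives have CDX2. There's no agreed limit, so also check NEUROD1 and NKX2.2 after inducing a sister well for three days. Lots of overlap and weak induction? Give 50 ng/mL Noggin for all of stages 2–4, next to your current recipe. Reduced CDX2 doesn't prove it worked, so choose by the number of C-peptide+/NKX6.1+ cells you finally get.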